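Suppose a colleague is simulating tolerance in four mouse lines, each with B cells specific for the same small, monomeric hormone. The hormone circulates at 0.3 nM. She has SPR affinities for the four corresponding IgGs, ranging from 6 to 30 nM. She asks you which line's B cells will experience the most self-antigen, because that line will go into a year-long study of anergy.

Her prediction rests on receptor occupancy, and soluble affinities can put membrane receptors in the wrong order, even for a monomer. We don't know how often, so check. Take B cells from each line and gate on equal surface immunoglobulin. Titrate the hormone to saturation, wash quickly and identically, subtract background, and divide the signal at 0.3 nM by the saturated signal. Then chase labeled hormone with excess unlabeled hormone, fit the exponential decay, and calculate the half-life as 0.693/koff. Base her simulation and her choice on those cellular measurements.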